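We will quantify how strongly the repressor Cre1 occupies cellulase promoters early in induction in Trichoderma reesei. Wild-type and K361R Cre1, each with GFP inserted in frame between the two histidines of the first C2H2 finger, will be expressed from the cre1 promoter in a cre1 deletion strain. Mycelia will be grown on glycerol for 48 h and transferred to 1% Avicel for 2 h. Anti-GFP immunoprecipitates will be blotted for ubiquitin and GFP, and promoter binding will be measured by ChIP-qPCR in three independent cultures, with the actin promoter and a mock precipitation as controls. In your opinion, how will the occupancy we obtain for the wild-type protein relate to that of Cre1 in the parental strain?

The tagged wild-type protein will almost certainly show far lower occupancy than parental Cre1, probably close to the actin promoter and mock background.

The reason is the position of the tag. GFP at a terminus is often tolerated, but the two histidines of a C2H2 finger are zinc ligands, normally separated by only about three residues in the helix that reads the DNA. Inserting roughly 240 residues between them will disrupt that helix and the zinc site. Cre1 depends on its two fingers together to recognise its sites, so the second is unlikely to sustain specific binding alone.

There is no native Cre1 to compensate, so both strains should behave much like the deletion. GFP may still fold and precipitate well, but any ubiquitin signal would describe a protein that cannot bind properly, and the K361R comparison would be uninformative about occupancy.

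Rebuild both constructs with a terminal tag on a flexible linker, and confirm that the wild-type fusion restores normal growth and glucose repression of cellulase genes before running the ChIP.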